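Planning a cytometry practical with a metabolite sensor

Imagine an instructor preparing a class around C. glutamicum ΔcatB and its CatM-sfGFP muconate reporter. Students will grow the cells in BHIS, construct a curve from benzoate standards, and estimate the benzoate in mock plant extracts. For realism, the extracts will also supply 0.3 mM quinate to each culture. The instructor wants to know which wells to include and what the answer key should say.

A calibration transfers to an unknown only if the cells respond in the same way in both. Here they do not. Quinate increases this strain's response to benzoate in BHIS at concentrations as low as 0.1 mM, so students would overestimate their unknowns. The pathway diagram offers no warning, as it shows no route from quinate to muconate, and a quinate-only well should resemble the blank.

Each group therefore needs four treatments in replicate: no addition, benzoate, quinate and both. The benzoate dose should leave the reporter unsaturated and growth unaffected, bearing in mind that more than about 1 mM can depress signal and density. After roughly 16 hours of shaking at 30°C, students dilute the cells about 30-fold in PBS and record fluorescence at 488/530 nm. They then compute

E = (F_both − F_quinate)/(F_benzoate − F_blank).

The answer key should expect E above 1 and leave its size for the class to measure. For a practical devoted simply to reading unknowns from a curve, supply a qsuB deletion strain, which lacks the enhancement, for both standards and extracts.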